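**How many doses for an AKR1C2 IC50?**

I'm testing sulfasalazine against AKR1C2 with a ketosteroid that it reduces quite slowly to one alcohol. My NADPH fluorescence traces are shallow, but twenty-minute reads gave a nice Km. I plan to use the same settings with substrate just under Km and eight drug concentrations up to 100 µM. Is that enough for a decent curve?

**Best answer:** Switch to measuring the alcohol by chromatography and mass spectrometry. Sulfasalazine absorbs where NADPH is excited, and with such shallow traces, blanks may fade faster than inhibited wells, however nice your Km. Recalibration cannot rescue the resulting negative rates.

Keep your eight doses. Stop reactions with cold acetonitrile after equal times within the linear phase, add internal standard and quantify against authentic product. Check that enzyme-free blanks contain none, then fit percent of solvent control against dose. I'm extrapolating from another system, so compare fluorescence from those same wells.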